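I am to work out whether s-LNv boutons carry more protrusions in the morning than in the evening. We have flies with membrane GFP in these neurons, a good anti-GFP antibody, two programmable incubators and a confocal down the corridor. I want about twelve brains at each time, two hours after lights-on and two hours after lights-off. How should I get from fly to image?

The things I am counting are far thinner than the things I would use to judge whether a preparation had worked. That is awkward, because processing can spare a sturdy framework and strip off its fine attachments, leaving no obvious damage.

Here I would admire the branches and boutons, count too few protrusions at both times, and perhaps declare that there is no daily rhythm. Fixation does remove the numerous thin filopodia of living s-LNv boutons, probably because it stabilises them poorly. The antibody cannot label what has gone.

So I will image native GFP in unfixed brains. I will dissect one at a time in physiological saline, without tugging the dorsal surface, and settle it on poly-lysine-coated glass, posterior side towards the objective. I will aim to finish a fast, low-power stack within about 15 minutes, and log the delay.

Offsetting the incubators' light cycles will let me alternate morning and evening flies over several days. Both incubators must hold the same temperature, and all flies need the same reporter dose, as either may alter remodelling. I will score filopodia per bouton blind, with one value per brain.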